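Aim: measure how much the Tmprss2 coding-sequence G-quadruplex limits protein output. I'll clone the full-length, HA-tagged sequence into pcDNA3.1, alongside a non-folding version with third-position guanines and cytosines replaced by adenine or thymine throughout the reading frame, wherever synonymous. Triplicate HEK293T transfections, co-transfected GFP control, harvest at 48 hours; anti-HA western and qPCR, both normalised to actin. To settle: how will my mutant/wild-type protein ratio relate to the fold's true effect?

For the ratio to measure the fold, the two constructs need to differ in little else. If the quadruplex impedes ribosomes, removing it should raise output, and a handful of synonymous changes would probably carry only a small codon penalty. But this design changes third positions throughout the reading frame. In a gene of roughly 500 codons, that probably means a few hundred substitutions, of which only a handful touch the quadruplex.

I also notice that they all push the same way. In human cells, coding sequences rich in A- and T-ending codons tend to give less stable mRNA and poorer translation, and AT-rich transcripts from intronless constructs can be exported poorly. How big would that need to be to matter? As a rough estimate, one coding-region quadruplex might cost anything from nothing to twofold, whereas wholesale recoding can cost severalfold or more. A true twofold gain combined with a fivefold recoding penalty would give a ratio of 0.4, making the fold appear to help expression.

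Could the controls rescue it? GFP and actin correct for transfection and loading. The qPCR would reveal lower mRNA, provided the primers sit in shared sequence, but protein per mRNA would still mix the codon effect on translation with the effect of the fold.

So I expect your mutant/wild-type ratio to understate the fold's true effect, and most likely to fall below one even if the quadruplex really is inhibitory. I would leave the rest of the gene untouched and break the G-tracts with the fewest synonymous changes possible, keeping codon quality similar. I would add a control with comparable nearby changes that preserve the fold, and confirm folding and its loss on RNA oligonucleotides by circular dichroism and melting in potassium. Protein per mRNA from those constructs would give you an interpretable estimate.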